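A neuroscientist would naturally assume that a stimulated neuron makes c-fos, the standard activity marker. Yet in mouse hunger neurons, an engineered Gs-coupled receptor can phosphorylate the transcription factor CREB and promote feeding with no detectable c-fos increase. The reason is unknown.

I find a similar gap in Arabidopsis roots, where a sensor that should gather on lipid-rich membranes can ignore a large rise in its lipid, possibly because turnover is too fast. Each method relies on a follow-on response that real activity needn't produce.

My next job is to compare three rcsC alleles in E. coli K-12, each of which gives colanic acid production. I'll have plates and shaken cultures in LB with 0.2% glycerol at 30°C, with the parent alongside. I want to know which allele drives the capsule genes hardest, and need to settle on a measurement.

Colony appearance is tempting, but it is another follow-on response, and those can stay weak while the initiating event is strong. With slime in place of c-fos or sensor movement, I could label my strongest allele the weakest.

The particular fact here is that mucoidy cannot rank expression, probably because shed polymer looks much slimier than anchored polymer. I'll therefore quantify wza and rprA by RT-qPCR, against 16S rRNA and the parent, during growth and at 24 hours.

Neither parallel would have warned me about the harvest: cells with anchored capsule can refuse to pellet. I'll spin 1 ml at 3,300 × g for 10 minutes and compare turbidity at mid-depth with the original. If much remains, I'll extract every strain from whole culture.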